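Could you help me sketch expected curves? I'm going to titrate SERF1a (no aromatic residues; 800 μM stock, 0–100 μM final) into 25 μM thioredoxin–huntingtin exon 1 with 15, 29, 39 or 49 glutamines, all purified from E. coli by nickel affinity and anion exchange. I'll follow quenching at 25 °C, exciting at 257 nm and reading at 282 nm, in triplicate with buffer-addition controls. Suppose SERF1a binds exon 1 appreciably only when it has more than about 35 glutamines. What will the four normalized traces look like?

Sketch Q15 and Q29 as nearly flat lines at F/F₀ = 1, and Q39 and Q49 as curves that fall and then bend towards a plateau, assuming binding quenches the signal. Correct each against its buffer control first, since reaching 100 μM dilutes the sample by 12.5%.

Your wavelengths favour phenylalanine, which exon 1 carries in its first 17 residues. SERF1a has no aromatic residues, so it adds essentially no fluorescence or inner-filter absorption. Tight one-to-one binding would level off near 25 μM, while weaker binding would give a shallower curve that might still be falling at 100 μM. Your threshold doesn't fix the depth of quenching or say whether Q49 will exceed Q39.

Could thioredoxin create or hide the split? It is identical in all four constructs and lies the same distance from the start of the glutamine tract, so any binding to it should affect all four similarly. Its own fluorescence may reduce the fractional drop, but you should still see two pairs, separating between 29 and 39 glutamines.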